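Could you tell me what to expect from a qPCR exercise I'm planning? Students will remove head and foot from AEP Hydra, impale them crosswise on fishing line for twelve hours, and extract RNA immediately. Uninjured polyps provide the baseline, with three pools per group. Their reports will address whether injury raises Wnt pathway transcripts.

An early signal like this gives me pause, because it can appear even when the process it heralds never finishes. After impalement, AEP raises Wnt genes but makes no ectopic heads, whereas Basel and 105 make them. Even Basel needs the oral end removed again to form aboral heads, probably because it regains inhibitory activity. Expression therefore overpredicts head formation.

That error requires a conclusion about heads, however, and your students are asking about the transcripts themselves. What the tissue would have built later can't change their answer.

Expect higher Wnt pathway expression in the injured group. Keep AEP, harvest only the mid-column from both groups at twelve hours, since intact heads are rich in Wnt transcripts, normalise to your usual reference gene, and have them report the increase over uninjured tissue.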